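A haematologist trained on postnatal marrow would take CD33 or CD66c on a progenitor as evidence of commitment to the myeloid branch of blood cells. In human fetal liver, however, both are widespread among stem and progenitor populations. Counting by them can exaggerate commitment, and depleting by them risks throwing stem cells away.

Immunologists meet a related difficulty in mouse marrow grown with the factor FLT3L. The customary markers for type 2 dendritic cells also collect precursors that stimulate T cells poorly, so even an accurate sort seems weak per cell. In each case, a rule that separates the cells of one setting admits additional cells in another.

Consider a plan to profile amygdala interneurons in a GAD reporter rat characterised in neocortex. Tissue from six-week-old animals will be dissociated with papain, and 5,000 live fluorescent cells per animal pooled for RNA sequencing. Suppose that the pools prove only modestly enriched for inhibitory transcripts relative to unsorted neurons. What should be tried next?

The pools are defined by a single tag, used beyond the region where it was vetted, so any local population sharing it will be collected and dilute the intended one. Fluorescence here stands where the surface markers stood, and excitatory neurons may be the counterpart of the precursors. If so, interneurons would seem less distinctive than they are, and a stricter purity setting would recover the same mixture.

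There is a precedent in mice. A GAD65-EGFP line that is selective for interneurons in cortex appears, for unknown reasons, to label principal neurons in the basolateral amygdala, where they make up about a third of green cells. That rough figure cannot be transferred to a rat, but it justifies a check.

Stain amygdala sections from several animals for CaMKII alongside interneuron markers, ideally confirming with Slc17a7 and Gad1 hybridization. If sorting alone is at fault, almost no fluorescent cells in the sections should be excitatory. If an appreciable fraction p is, switch to single-cell sequencing, collect at least N/(1 − p) cells for N interneurons, and assign each by Slc17a7 versus Gad1, Gad2 and Slc32a1.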